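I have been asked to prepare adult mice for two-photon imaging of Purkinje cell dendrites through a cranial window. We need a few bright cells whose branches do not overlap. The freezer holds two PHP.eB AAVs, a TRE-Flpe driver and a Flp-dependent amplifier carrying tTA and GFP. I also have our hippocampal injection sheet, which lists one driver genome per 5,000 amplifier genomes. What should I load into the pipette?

Normally I would copy the sheet, but that would probably leave my window almost dark. Infected cells light up only when leaky Flpe starts tTA feedback, and Purkinje cells need roughly 30–300 times more driver than hippocampal cells for this. I will start at 1:30 driver to amplifier genomes, with 1:10 and 1:100 alongside, since that figure has limited support. I must keep the amplifier near 60% of the volume and adjust only the driver. Thinning the whole mixture could extinguish labelling, because activation drops nonlinearly with genomes per cell.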